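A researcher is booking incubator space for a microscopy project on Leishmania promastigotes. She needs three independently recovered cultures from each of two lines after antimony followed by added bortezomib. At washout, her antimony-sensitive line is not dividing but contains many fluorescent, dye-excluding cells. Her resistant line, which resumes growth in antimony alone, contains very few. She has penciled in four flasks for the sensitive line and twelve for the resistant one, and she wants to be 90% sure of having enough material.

**1. Does the staining justify her allocation?**

No, and she may have it backward. Arrested cells can retain fluorescence and intact membranes without ever dividing, while a few competent cells can restore a culture. She needs each line's probability of regrowth, p.

**2. How should she estimate it?**

She should pilot her exact regimen with antimony-only controls, inspect washed, independent cultures weekly, and confirm growth by passage. The fraction regrown by her deadline estimates p and should carry a binomial interval. Until then, she can assume about 0.2 for the arrested sensitive line and 0.9 for the resistant one. These guesses rest on little evidence and should not be applied to other drugs or to amastigotes.

**3. How many flasks should she book?**

She needs the smallest n with P[Binomial(n, p) ≥ 3] ≥ 0.90. That means 25 sensitive flasks and four resistant ones. Using 3/0.2, or 15 sensitive flasks, succeeds only about 60% of the time. She should also try lower values, since p = 0.1 would require 52.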